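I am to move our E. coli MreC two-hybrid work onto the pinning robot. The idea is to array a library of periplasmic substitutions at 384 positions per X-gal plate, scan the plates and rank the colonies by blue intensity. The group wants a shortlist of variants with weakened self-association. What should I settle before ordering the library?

The construct matters more than any scanner setting. My reflex would be to use whole MreC and preserve its topology. But certain mutants look like wild type that way and still lose their signal as isolated domains. The robot uses the same reporter as hand spotting, so I would simply overlook those variants faster.

I'll have the library built in residues 33–367, with no signal peptide, so that the products stay in the cytoplasm. Each array position needs the same substitution in its T18 and T25 plasmids. I'll pin the BTH101 co-transformants onto selective LB with 40 µg/mL X-gal and 100 µM IPTG and grow them overnight at 30°C. Every plate gets wild type and empty vectors.

What will a pale colony tell me? It gives me a candidate, since the domain might also have been destroyed or folded badly. A western blot will catch the first of those problems and miss the second, so I need to crosslink the intact protein as well.

I'm ordering the anchorless library and booking time for blots and full-length crosslinking of the pale variants.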